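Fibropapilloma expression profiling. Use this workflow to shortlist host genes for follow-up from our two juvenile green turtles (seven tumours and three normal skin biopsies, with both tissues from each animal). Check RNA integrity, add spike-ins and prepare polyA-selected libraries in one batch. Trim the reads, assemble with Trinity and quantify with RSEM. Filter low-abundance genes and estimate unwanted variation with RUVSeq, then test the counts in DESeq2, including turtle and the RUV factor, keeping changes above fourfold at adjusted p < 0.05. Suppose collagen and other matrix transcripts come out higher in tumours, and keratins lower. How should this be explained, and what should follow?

My first question is whether the processing could manufacture this pattern. Tough, keratinised skin can homogenise poorly, but under-extracting its epidermis would lower keratins in the controls, which is the opposite of the result. PolyA selection favours the 3′ ends of degraded RNA and could penalise long collagen messages, but a fourfold effect would need a tissue difference in quality that the integrity check should reveal. The spike-ins take only a small share of reads, and the libraries share one batch.

Could the statistical model be responsible? DESeq2's dispersion estimates and the RUV factor will move borderline genes on or off the list, and Trinity may split or merge similar keratins. I can't see those choices creating coordinated changes above fourfold across whole gene families, with each turtle supplying its own comparison. An RUV factor that tracked tissue type would more likely weaken the contrast. Another package should give the same broad picture.

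Then I consider what the biopsy itself collects. A fibropapilloma typically contains a greatly expanded, fibroblast-rich dermis, whereas much of the RNA in normal skin comes from epidermis. As a rough illustration, a fall in the epidermal share of RNA from 60% to 12% would lower keratins fivefold with no change inside any keratinocyte. That is large enough to matter, but it is part of the real difference between these tissues, and it only limits claims about regulation within cells.

I would read the result as the expected fibroproliferative signature: more matrix-producing fibroblasts, possibly more active ones, and proportionally less epidermis. The workflow is suitable for a shortlist. I would prioritise well-annotated genes that change in both turtles, confirm them by RT-qPCR in further animals, and use histology with in situ hybridisation to see which reflect cell abundance and which change per cell.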